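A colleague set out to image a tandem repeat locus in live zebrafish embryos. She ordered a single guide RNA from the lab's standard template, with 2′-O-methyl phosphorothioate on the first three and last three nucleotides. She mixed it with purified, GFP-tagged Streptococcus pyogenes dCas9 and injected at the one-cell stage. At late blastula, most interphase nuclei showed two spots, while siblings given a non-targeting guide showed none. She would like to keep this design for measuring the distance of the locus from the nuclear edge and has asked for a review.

The design is appropriate, and she can keep it.

End chemistry needs special care when imaging RNA with dCas13. Those guides have a free spacer at one end and a direct repeat, which the protein must recognize, at the other. A dye on the repeat can stop dPspCas13b from labeling, so dyes and protection go on the spacer end only, meaning 5′ for PspCas13b and 3′ for RfxCas13d.

Her protein is dCas9. Its single guide has no Cas13 direct repeat, and protecting three nucleotides at both termini is established practice that Cas9 tolerates well. There is no reason to order a version protected on one side. The work should proceed in the usual way.

1. Keep the present guide, dissolve it in RNase-free buffer, and freeze small aliquots to limit degradation.

2. Assemble it with dCas9 before each session, using the concentrations and injection volume that already work.

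3. Include non-targeting siblings in every clutch, and image them with identical settings to establish background.

4. Confirm the locus once by DNA FISH or with an independent guide against the same array. Two spots fit two alleles, but the count alone does not establish their identity.

5. Add a nuclear envelope marker and collect stacks spanning whole nuclei. Correct any offset between color channels with beads, since it would bias the distances.

6. Exclude mitotic cells, and decide beforehand how to treat close doublets, which may be replicated sister loci.

7. Measure the shortest three-dimensional distance from each spot center to the envelope. Compare matched stages and account for nuclear size, which changes during early development.

8. Summarize the distances by embryo, and repeat across clutches, because nuclei from one animal are not independent replicates.

Nothing in her account calls for changing the guide chemistry before she starts.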